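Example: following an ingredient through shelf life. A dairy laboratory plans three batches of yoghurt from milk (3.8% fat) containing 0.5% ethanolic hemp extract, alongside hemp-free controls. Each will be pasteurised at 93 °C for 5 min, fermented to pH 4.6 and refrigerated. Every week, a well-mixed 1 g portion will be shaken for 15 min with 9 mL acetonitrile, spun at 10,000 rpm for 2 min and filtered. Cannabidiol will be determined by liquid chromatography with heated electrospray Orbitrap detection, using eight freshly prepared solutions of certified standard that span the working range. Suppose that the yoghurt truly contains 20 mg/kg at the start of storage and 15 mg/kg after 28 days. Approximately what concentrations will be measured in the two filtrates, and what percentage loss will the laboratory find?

The filtrates will contain about 2.0 and 1.5 mg/L cannabidiol, and the laboratory will find a loss of about 25%.

A 1 g portion initially contains 20 µg of cannabidiol. The water in the yoghurt mixes with the 9 mL of acetonitrile to give roughly 10 mL of liquid, so the concentration is about 2.0 µg/mL. After 28 days, 15 µg in the same volume gives 1.5 µg/mL.

Cannabidiol is fat-soluble, so could the fat and protein hold enough back to matter? Each portion contains only about 38 mg of fat, against more than 200 times that volume of a solvent that dissolves cannabidiol well. Acetonitrile also denatures and precipitates the proteins, releasing bound material, so little should remain in the pellet.

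Dissolved milk components could shift the electrospray response somewhat relative to the standards. To distort the percentage loss, however, recovery or response would have to change between the first and last samples. Both come from the same yoghurt, with essentially the same fat and protein content, and both are diluted tenfold and separated on the same column. Any modest proportional bias therefore cancels. Even if both results were 10% low, at 1.80 and 1.35 mg/L, their ratio would be unchanged.

The loss over 28 days is thus (2.0 − 1.5)/2.0 × 100 = 25%.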